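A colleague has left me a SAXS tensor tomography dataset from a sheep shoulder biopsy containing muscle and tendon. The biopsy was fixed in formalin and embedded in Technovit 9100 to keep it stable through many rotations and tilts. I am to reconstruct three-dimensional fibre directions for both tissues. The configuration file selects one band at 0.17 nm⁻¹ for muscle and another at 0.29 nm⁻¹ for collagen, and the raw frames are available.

A quick reconstruction could miss the muscle peak and label part of the muscle as tendon. After Technovit 9100, myofibril peaks can survive at about 1.4 times native q, so the broadened (1,0) peak may spill into the band meant for third-order collagen. Collagen itself may give no peaks, however sturdy the tendon was.

Before reconstructing, I will sum equatorial sectors in projections with clear fibre directions. Dividing native positions by 0.7 suggests searching around 0.25 and 0.43 nm⁻¹. I will refine those values, verify a ratio near √3 and scattering across the fibres, then fit two loosely constrained Gaussians over background at each scan point. Those fits will define my muscle bands.

A collagen band is justified only if meridional sums reveal a series at q = 2πn/D, with D near 64–67 nm. Otherwise I will locate the tendon by histology and say that its direction could not be obtained from D-period peaks.

Support for the shift is limited and comes from another species, so an unprocessed sheep sample is worth measuring.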